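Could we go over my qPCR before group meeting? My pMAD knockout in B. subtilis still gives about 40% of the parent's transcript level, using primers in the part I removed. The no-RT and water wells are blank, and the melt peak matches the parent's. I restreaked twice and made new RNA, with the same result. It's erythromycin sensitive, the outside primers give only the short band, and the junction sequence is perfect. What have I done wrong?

Probably nothing. My best bet is that your deletion is correct but the strain still carries another copy of the gene, through a duplication or a rearrangement during integration and excision. Your checks establish the junction and loss of the resistance marker, but would miss a copy that lacks an outside primer site or is outcompeted by the short product.

Run your qPCR primers on genomic DNA from the mutant and parent, with a water control and a single-copy reference gene. Also send the mutant's RT-qPCR product for sequencing, because the main alternative is amplification of a paralogue, which can give a similar melt peak. Check the raw Cq values too, since 40% means little if both strains are near the detection limit.

If the product is a paralogue, redesign the primers. If it is your gene and the genomic DNA is positive, set this clone aside and screen others from independent integrants, requiring a negative internal PCR. Should they all retain it, sequence the parent's genome for an existing duplication. If the genomic DNA is negative, suspect contaminated reverse transcription reagents and run that reaction without RNA.

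For group meeting, I'd say that the junction is confirmed, but sequence from the deleted region is still detected and you're testing for a second copy. Hold off interpreting phenotypes until then.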